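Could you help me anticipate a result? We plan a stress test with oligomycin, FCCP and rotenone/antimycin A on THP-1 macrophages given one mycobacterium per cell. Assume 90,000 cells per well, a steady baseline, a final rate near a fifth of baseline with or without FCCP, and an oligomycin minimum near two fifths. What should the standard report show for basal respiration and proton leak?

The report subtracts an end-of-run background from earlier readings, which misleads if the injections have moved that background. In heavily infected macrophages, FCCP followed by the inhibitors can push it above baseline, probably through an oxidative burst. Both parameters then turn negative, and need a background from FCCP-free wells.

That error requires FCCP to change the final rate. Yours is the same either way, so separate wells would supply the same number. Run the ordinary sequence and subtract each well's own rotenone/antimycin A minimum. Expect basal respiration to be about four fifths of the raw baseline, and proton leak about one fifth.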